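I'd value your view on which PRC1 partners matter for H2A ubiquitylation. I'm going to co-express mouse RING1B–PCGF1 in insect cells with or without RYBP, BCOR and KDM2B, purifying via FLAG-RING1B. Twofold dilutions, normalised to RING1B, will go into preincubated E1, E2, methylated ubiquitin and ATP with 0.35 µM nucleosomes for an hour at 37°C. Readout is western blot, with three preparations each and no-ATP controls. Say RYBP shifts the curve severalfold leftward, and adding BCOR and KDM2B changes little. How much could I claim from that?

Let's draw what the FLAG resin catches: all the RING1B, whether partnered or not. If preparations lacking RYBP carried less PCGF1, we'd be loading less active core. But to explain a severalfold shift, most of their RING1B would have to be unpartnered. RING1B and PCGF1 form a stable dimer through their RING domains, while RYBP binds RING1B's separate C-terminal domain. So a deficit that large is unlikely, and we'd readily see it on a stained gel of the preparations.

Next, could we be missing an effect of BCOR and KDM2B? If they barely co-purified, or we compared only saturated reactions, we could. The same gel shows incorporation, and the dilution series lets us compare the rising parts of the curves.

With comparable PCGF1 and the added subunits present, we can claim that RYBP stimulates H2A ubiquitylation by RING1B–PCGF1 severalfold in vitro, measured as the enzyme needed for half-maximal modification, and that BCOR and KDM2B add little under these conditions. We can't say whether RYBP improves nucleosome binding, catalysis or stability during the hour. Nor can we call BCOR and KDM2B dispensable in cells, where they target the complex to CpG islands, a job this assay doesn't test.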